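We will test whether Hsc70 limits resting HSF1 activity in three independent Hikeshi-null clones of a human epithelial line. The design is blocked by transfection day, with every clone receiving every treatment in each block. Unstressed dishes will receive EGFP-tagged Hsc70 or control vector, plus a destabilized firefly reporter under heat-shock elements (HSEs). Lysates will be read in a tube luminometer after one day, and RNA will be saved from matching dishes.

The primary comparison will be Hsc70 carrying a nuclear localization signal (NLS) against control vector. In unstressed HeLa cells lacking the import carrier Hikeshi, this form strongly suppresses the reporter, whereas untargeted and export-tagged fusions increase its output. We expect the same in our clones, where relying on untargeted protein would risk wrongly rejecting repression.

1. We will titrate all three forms at constant reporter and total DNA. Hikeshi re-expression will provide a second means of rescue.

2. Each background-corrected reading will be divided by the vector mean for its clone and day. We will estimate the dose trend separately for each construct, treating independent transfections as replicates.

3. HSPA1A and DNAJB1 will be quantified by qPCR against stable reference genes. This step is required because firefly luciferase is an HSP70 client whose activity can respond to chaperone supply without any change in transcription.

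4. Additional dishes will express the same luciferase constitutively, with or without added Hsc70. One day after transfection, half will receive 25 μg/ml cycloheximide for two hours at 37°C. Retained activity will be calculated as treated divided by untreated luminescence.

5. Our handling of a rise will depend on these checks. If transcripts stay level while retention improves, we will favour enzyme stabilization. If transcripts climb, we will report a transcriptional contribution, allowing for both effects if retention also improves. If HSE and constitutive signals rise alike, we will try their ratio and keep it only if it tracks the RNA. If untargeted Hsc70 instead lowers that ratio in a clone, ordinary overexpression will be acceptable there.

A decrease confined to luminescence will be reported as reduced reporter activity. We will declare HSF1 repressed in each clone where NLS-Hsc70 reduces both luminescence and endogenous target RNA.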